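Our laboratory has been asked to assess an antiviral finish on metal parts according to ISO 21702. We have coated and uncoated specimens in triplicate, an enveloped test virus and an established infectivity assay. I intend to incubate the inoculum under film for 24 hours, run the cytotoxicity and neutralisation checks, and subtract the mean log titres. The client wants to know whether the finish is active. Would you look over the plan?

A quick subtraction could declare a working finish inactive, because it measures only the improvement over the metal. Even stainless steel can lower recovery of coronavirus OC43 by several logs during a wet day, and your planned checks would not expose that. The effect varies with virus and material, so measure it for yours.

Add at least three empty sterile plastic dishes with identical inoculum, film, incubation and recovery. Also recover uncoated specimens immediately. Using mean log₁₀ titres per cm², report baseline minus plastic as natural decay, plastic minus uncoated as substrate activity, and uncoated minus coated as the standard reduction. Give plastic minus coated as the whole article's activity, marked as a departure from the standard.

If the metal tracks plastic well above the detection limit, the standard figure suffices. If it falls far below, dry 75 µL of virus on 2.5 cm squares and on plastic in a safety cabinet for about three hours, then recover and titrate. Credit the finish only if bare metal now stays near plastic.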